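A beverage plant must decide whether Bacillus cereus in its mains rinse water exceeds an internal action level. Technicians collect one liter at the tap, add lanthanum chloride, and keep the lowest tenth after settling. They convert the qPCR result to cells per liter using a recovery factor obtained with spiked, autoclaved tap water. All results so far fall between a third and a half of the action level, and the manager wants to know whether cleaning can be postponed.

Suppose a liter holds N cells. Flocs capture a fraction f, and the rest stay evenly suspended. Keeping a tenth of the volume retains the fraction

E = f + 0.1(1 − f).

With equal extraction yields, the reported count is N × E_fresh / E_autoclaved. Lanthanum alone can work in autoclaved water yet capture essentially nothing in fresh tap water. E_fresh is then about 0.1, and counts come out several times too low, enough to reverse this decision.

The remedy is to raise f. Resample, dissolve 1.68 g of sodium bicarbonate per liter (20 mM), and then add lanthanum chloride to 0.2 mM. Mix for 20 minutes, settle for 60, remove the upper 90%, and homogenize the remainder. Adjusting pH between 7 and 9 is no substitute.

Evidence across supplies is limited and capture varies by species, so spike the plant's non-autoclaved water with B. cereus. Multiply concentration by volume for each phase, and calculate E = floc copies / (floc copies + supernatant copies), aiming above 0.6. Finally, correct the new counts by overall recovery, measured against a directly extracted spike, before comparing them with the action level.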